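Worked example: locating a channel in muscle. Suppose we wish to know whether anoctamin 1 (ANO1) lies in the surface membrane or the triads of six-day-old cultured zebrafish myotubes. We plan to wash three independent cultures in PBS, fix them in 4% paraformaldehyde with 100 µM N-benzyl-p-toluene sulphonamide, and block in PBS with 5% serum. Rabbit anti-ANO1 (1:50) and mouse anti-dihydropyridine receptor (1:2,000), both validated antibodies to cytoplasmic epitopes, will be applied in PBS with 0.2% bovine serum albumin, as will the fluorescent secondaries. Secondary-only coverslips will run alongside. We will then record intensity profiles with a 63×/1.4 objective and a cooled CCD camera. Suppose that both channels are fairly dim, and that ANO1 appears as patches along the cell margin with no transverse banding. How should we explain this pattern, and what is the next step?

The pattern is most likely an artefact of poor antibody access, and it does not locate ANO1. The next step is to repeat the staining with permeabilisation.

Both antibodies recognise cytoplasmic epitopes, yet none of our solutions contains a detergent. Paraformaldehyde leaves membranes largely impermeable to antibodies, apart from scattered damage. Antibodies entering at those spots label whatever lies nearby, which would give dim patches at the margin whether ANO1 is mainly in the surface membrane or in the triads. Although the T-tubules open to the outside, their lumen offers no access to epitopes facing the cytoplasm.

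The dim dihydropyridine receptor signal supports this explanation. That protein is concentrated in triads and should give clear transverse rows of puncta in well-differentiated myotubes. Secondary-only coverslips cannot reveal the fault, because they test for background and would be blank either way.

Might the optics simply be missing the bands? A 1.4 aperture objective resolves roughly 0.25 µm, while the rows repeat at roughly 2 µm, so banding would be readily visible. The sulphonamide merely prevents contraction during fixation.

We should therefore add about 0.1–0.2% Triton X-100 to the blocking and antibody solutions, keeping the same controls. We first confirm that the dihydropyridine receptor forms bright bands across the width of the cell, which establishes both that triads are present and that antibodies can reach them. Only then do we compare intensity profiles along the myotube. ANO1 peaks that coincide with the receptor peaks would support a triadic location. A marginal ANO1 outline without banding, in cells with clear receptor bands, would support a mainly surface location, and both patterns together would suggest that it occupies both sites.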